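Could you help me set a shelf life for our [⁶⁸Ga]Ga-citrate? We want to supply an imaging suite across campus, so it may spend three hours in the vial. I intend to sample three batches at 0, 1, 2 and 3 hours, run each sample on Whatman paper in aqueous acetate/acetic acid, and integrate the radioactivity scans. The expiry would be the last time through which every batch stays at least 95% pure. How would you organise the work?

Your expiry depends on being able to see free gallium whenever it is present, so settle that before starting the clock. With this paper and solvent, free ⁶⁸Ga can divide between the origin and a fast peak that overlaps the citrate. Some of the impurity would then be scored as intact product at every time point, and you could assign a shelf life the material does not meet. Agreement among three batches would not expose that bias.

**Begin with two controls.** Laboratories do not all get the same result, so use your own paper, buffer and way of spotting. Put generator eluate and fresh product on separate strips, develop them and overlay the scans. Look for any eluate signal beneath the product peak.

**Choose the strip.** If there is no such signal, use paper throughout. If there is, use iTLC-SG, with a mobile phase of 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. Repeat both controls on it. Free gallium will lie near Rf 0.1 and product near 0.9, so divide the scan between them, around 0.5.

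**Collect the time course.** Keep to the chosen system for all twelve samples. For each, percentage purity is 100 times the counts in the product region divided by the counts on the whole strip.

**Consider colloid.** One option is an extra iTLC-SG strip at each time, run in acid-citrate-dextrose solution A. This carries product and free gallium forward, so activity remaining at the start points to colloid. Whether it reveals all colloid is unsettled.

**Assign the expiry.** Using only values from the system whose controls separated, take the latest time through which all three batches stay at or above 95%. If that is under three hours, shorten the delivery schedule to fit.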